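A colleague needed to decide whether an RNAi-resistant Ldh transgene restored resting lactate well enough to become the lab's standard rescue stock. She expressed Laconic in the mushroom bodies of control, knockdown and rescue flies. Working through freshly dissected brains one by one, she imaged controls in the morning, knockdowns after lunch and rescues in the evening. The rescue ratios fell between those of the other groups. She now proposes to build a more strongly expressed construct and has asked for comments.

Postpone the cloning, because genotype is confounded with time of day. This resting comparison does not require live brains, since Laconic differences remain detectable after brief cold fixation. Dissect all three groups in PBS at one circadian time, fix for 40 minutes in ice-cold 4% paraformaldehyde, mount identically, and image afterward. Compare γ lobe YFP/CFP, using one value per brain. Knockdown should raise it, indicating less lactate, and rescue should bring it back toward control. Support for fixation is limited, so confirm that bathing brains in 40 mM lactate beforehand lowers the ratio.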